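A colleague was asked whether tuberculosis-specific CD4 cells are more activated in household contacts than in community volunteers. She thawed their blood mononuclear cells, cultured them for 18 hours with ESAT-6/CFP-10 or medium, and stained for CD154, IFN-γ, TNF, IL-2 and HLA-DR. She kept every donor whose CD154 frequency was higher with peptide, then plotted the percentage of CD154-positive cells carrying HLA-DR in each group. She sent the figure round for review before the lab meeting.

The comparison depends on whether these donors have antigen-specific cells to describe, and her filter does not establish that. After overnight culture, CD154 background can be high. Subtraction leaves its noise, together with any non-specific activation from stimulation, and may admit half or so of people who are negative by interferon-gamma release assay (IGRA). The HLA-DR percentage is not corrected for background, so in those donors it may mostly describe unrelated cells.

She should rebuild the figure, starting with who belongs in it.

1. Regate on CD4 cells making any of IFN-γ, TNF or IL-2. Look at every marker's raw frequency in medium, and tabulate cells with only CD154 separately.
2. Export positive and total CD4 counts for both wells, and compare them with MIMOSA, a Bayesian mixture model. A one-sided Fisher's exact test per donor, followed by Benjamini–Hochberg correction, will also serve.
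3. Keep donors only if the false discovery rate is at most 0.01 and the peptide frequency is at least triple that in medium.
4. Calculate HLA-DR positivity within the cytokine-positive cells of those donors, and then compare the groups, stating how many qualified in each.
5. Check that the rule separates local IGRA-positive and IGRA-negative donors processed identically, ideally including samples from either side of conversion. Medium wells cannot provide this check.

The legend should say that weak responders are excluded. She can expect to lose something like a third of recent converters, which matters in a comparison involving contacts.

The concern about CD154 rests on little evidence, and findings vary between laboratories, so she should run the last step for CD154 too. Some heavily exposed people may have real responses without IFN-γ. For now, her CD154-only cells should be labelled as being of unconfirmed specificity.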